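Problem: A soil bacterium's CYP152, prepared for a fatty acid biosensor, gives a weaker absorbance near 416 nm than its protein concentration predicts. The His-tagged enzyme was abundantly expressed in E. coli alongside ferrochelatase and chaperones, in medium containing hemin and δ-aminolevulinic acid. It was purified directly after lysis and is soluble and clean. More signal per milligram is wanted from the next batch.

Likely cause: Culture additives can leave about half of an overproduced CYP152 without its cofactor, although much of it can bind heme after lysis.

Remedy: Give the next clarified lysate 20 µg hemin per mg of total protein. Wait 16 hours, spin, and only then purify and desalt. Loading should level off near 75%, with around 50% more holoenzyme recovered.

Check: Experience across homologs is limited. Purify some lysate without treatment, then compare activity and moles of heme per mole of enzyme, using pyridine hemochromagen and Bradford assays.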